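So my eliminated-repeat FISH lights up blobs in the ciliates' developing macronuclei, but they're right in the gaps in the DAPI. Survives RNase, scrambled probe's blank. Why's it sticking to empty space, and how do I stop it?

I wouldn't try to stop it, because that's probably your real signal. In Tetrahymena, DNA destined for elimination gathers into bodies that look like holes with DAPI but stain intensely with anti-DNA antibody. Their DNA is probably concentrated but binds DAPI poorly, for unknown reasons, and other ciliates may differ. RNase resistance and a blank scrambled probe both fit a DNA target.

To confirm it, I'd do these in order:

1. Co-stain for an elimination marker, such as Pdd1p in Tetrahymena, or H3K9me3 or H3K27me3. Overlap is your best single check. For Pdd1p, hybridize first and immunostain afterward. If denaturation damages your epitope, do the antibody first and postfix in 4% formaldehyde for ten minutes.
2. Stain with an antibody against double-stranded DNA and check that it fills the gaps in single confocal sections. Another dye may share DAPI's bias.
3. Run a time course. The blobs should disappear as elimination finishes, with micronuclei remaining positive and vegetative macronuclei negative.
4. Pretreat one slide with DNase I, which should abolish both the FISH and anti-DNA signals.

If the blobs survive DNase despite the DAPI disappearing, suspect sticking to protein, and add more blocking DNA or change the fluorophore. If mature macronuclei light up, suspect cross-hybridization, and wash 3 to 5°C warmer or probe another part of the repeat.

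Otherwise, keep your protocol. When you quantify, outline whole nuclei, because a simple DAPI threshold will discard the very regions you want.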